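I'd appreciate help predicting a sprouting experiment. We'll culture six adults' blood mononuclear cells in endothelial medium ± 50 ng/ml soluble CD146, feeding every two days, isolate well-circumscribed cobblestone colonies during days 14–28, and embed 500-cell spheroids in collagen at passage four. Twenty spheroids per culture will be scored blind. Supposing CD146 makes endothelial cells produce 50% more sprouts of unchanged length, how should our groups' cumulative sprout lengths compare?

Cumulative sprout length is the number of sprouts per spheroid multiplied by their mean length, so 50% more sprouts of the same length should give 50% more total length. I then need to ask whether anything else could create or hide those projections.

My first thought is that mononuclear cultures contain monocytes and lymphocytes, and an image of cells invading collagen does not establish their identity. But well-circumscribed cobblestone colonies appearing at days 14–28 are characteristic of endothelial colony-forming cells. Lymphocytes are largely lost with feeding, and monocyte-derived cells divide poorly, so colony picking and four passages should dilute them to very little. To imitate or erase a 50% effect, they would have to persist in appreciable numbers, differ between the groups, and either form sprouts or strongly influence them. I find that unlikely. If CD146 did nothing, I would expect similar lengths in each donor's paired cultures.

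Could the measurement hide extra sprouts? Crowded sprouts can overlap in an image, but 500-cell spheroids generally produce few enough to trace individually. As a rough illustration, going from ten sprouts to fifteen leaves plenty of room around the perimeter, and a third of the treated sprouts would have to be missed to erase the difference. Fixing the cell number per spheroid also keeps any improvement in colony yield from simply producing larger starting spheroids.

Taking the supposed effect as present in the passage-four cells being assayed, I expect the CD146 group's cumulative sprout length to be about 1.5 times the control value. For example, ten sprouts averaging 100 µm would give 1,000 µm per control spheroid, against 1,500 µm from fifteen with CD146. Donors will differ in baseline sprouting, but their treated-to-control ratios should centre near 1.5.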